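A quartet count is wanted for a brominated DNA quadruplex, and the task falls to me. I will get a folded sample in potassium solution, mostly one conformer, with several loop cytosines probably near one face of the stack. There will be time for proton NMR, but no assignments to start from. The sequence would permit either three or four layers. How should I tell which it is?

My first instinct is to take one spectrum at neutral pH. But that is where the brominated fold AQU loses its cytosine-capped quartet's iminos and passes for three-layered, and mine might too. So I'll walk the folded sample from pH 7 to 4, with no reannealing. Should a new aromatic set appear, I'll suspect refolding and won't use the acidic count for the neutral fold. Should nothing change, I'll keep the neutral answer. Should imino area grow with fold and proportion intact, I'll verify that it's quartet signal and count at its maximum, dividing that conformer's Hoogsteen area by four one-proton areas.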